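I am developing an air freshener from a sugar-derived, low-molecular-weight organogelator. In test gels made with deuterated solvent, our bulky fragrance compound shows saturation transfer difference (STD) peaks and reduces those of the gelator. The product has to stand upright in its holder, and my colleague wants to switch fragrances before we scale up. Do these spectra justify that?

Keep the fragrance for now. Fibres are not limited to a fixed set of sites, so even a bulky, exchanging guest may co-assemble. Firmer, softer and unaffected gels can all lose gelator STD.

Compare scented and unscented gels at equal gelator loading. Quantify dissolved gelator by fully relaxed proton NMR with a coaxial reference, taking 1 − dissolved/total as the solid fraction. Examine undried gels by carbon-13 cross-polarisation magic angle spinning. Broad fragrance peaks alongside more solid gelator could mean firming, whereas more dissolved gelator predicts softening. This reasoning comes from hydrogels, so verify it by rheology.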